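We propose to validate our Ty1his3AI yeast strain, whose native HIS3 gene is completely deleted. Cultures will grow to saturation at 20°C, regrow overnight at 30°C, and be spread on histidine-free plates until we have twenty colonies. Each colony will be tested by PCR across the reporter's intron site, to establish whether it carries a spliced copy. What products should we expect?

Review. Reversion of the native gene is the obvious objection, but a complete deletion cannot revert.

The cells do multiply extensively before selection, which can deplete any type that grows less well. In this assay, regrowth lowers the His+ frequency, probably because Ty1 activity is costly, and stationary harvests can reduce apparent rates about sixfold. To mislead, however, that loss needs a conclusion that rests on how common His+ cells are. This proposal asks only what the recovered colonies contain, and competition cannot put an intron back.

Expect the shorter, spliced product from the His+ colonies, usually with the longer product from the original element. The growth schedule can stay as written, so pick the twenty colonies and run the PCR.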